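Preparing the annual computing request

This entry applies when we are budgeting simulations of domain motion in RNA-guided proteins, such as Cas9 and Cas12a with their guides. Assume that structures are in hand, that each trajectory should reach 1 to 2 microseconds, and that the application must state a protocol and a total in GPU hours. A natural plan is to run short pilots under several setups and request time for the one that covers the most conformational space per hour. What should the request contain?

1. **Budget production in fixed-charge water, whatever the pilots' coverage.** Polarizable O3P with ff19SB/OL3 disorganizes some proteins in RNA complexes over hundreds of nanoseconds, with long loops and termini failing first. It also enlarges the principal component spread, so a contest for coverage can award the allocation to a damaged protein.
2. **Make ff14SB/OL3 in SPC/E the first set of replicas.** It may be the safer option at our run lengths. OPC disrupts some intricate RNA folds, often only after 500 ns, and disrupts the ribosomal L1 stalk's protein-RNA interface earlier than its RNA fold. A short pilot can miss late failures.
3. **Cost every OPC set with an SPC/E partner.** Extra motion can be interpreted only against a matched reference. For each complex and setup, multiply replicas by nanoseconds per replica and GPU hours per nanosecond, then add the totals.
4. **Benchmark under production conditions.** Use water-matched ions, constant pressure, 310 K and hydrogen mass repartitioning with a 4 fs step, so that the timings apply.
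5. **Schedule contact analysis through the last frame.** Compare native protein, interface and RNA tertiary contacts between setups. Repeated, lasting loss that the reference does not share is probable damage and must be viewed before anyone calls it domain motion.
6. **Reserve time for metal checks.** Unrestrained zinc often leaves its site in fixed-charge water too. If a structural metal escapes and release is not the topic, test restraints in a brief run.

Is this sure to work? You can rely on fixed-charge water to preserve protein structure better than O3P does, although an intact complex at 500 ns may still change later. Metal restraints are only worth a try for holding a metal, and neither they nor gentler run settings have been shown to prevent O3P damage. Write the request around SPC/E production with monitoring for its full length.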